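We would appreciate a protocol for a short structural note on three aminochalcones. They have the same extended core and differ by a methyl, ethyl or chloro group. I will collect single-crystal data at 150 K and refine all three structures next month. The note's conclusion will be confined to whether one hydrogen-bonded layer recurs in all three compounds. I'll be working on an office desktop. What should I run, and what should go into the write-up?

Run the normal XPac analysis and inspect the layer that it finds.

The extra work sometimes needed for chalcones concerns claims about the entire crystal. There, XPac may return 3-D similarity for a subset made of alternate molecules, and Mercury may match its standard 15 molecules without leaving a double layer. Someone claiming isostructurality should use both programs and view an overlay of 20 or 30 molecules. Your conclusion concerns only a recurring layer, which would be just as real if it stacked differently in each crystal.

1. Display the hydrogen bonds in each refined structure and identify the layer. Note which molecules belong to it and which crystallographic plane it follows.
2. Select the core atoms common to all three compounds, in corresponding order. Leave out the methyl, ethyl and chloro groups.
3. Compare the three pairs in XPac with its default settings.
4. Open each match and compare it with the layer you identified. This is the step that supports your conclusion. The match must extend in both directions within the layer and include all of its molecules. If XPac reports 3-D similarity, you still need only confirm that the whole layer is covered.
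5. Check that the same layer is involved in every pair. Its plane may have different indices if the cells were chosen differently.
6. Look directly at anything borderline, since unsuitable cutoffs can admit a poor match or exclude a close one.
7. In the write-up, give the atom selection, the settings and the layer's plane in each structure, with a figure showing the layers from the same direction.

A complete large-cluster overlay is unnecessary, and a mismatch between neighbouring layers would not count against your conclusion. For every compound in which the inspected match spans the full motif, go ahead and report the common layer.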